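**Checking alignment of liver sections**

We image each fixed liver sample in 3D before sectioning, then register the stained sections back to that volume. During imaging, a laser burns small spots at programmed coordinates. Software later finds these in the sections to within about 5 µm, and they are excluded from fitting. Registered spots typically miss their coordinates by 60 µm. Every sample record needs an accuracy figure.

Report the spot distances directly as registration error. Calibration on a simulated stack matters when hand-picked landmarks contribute substantial human error, but these spots are placed and located by machine.

1. Confirm that the spots span the sample, because accuracy can vary locally.
2. Calculate |T(p) − a| in micrometres, where T is the registration, p the detected spot and a its programmed position. This tests points the fit never used.
3. Record the median, range and detection uncertainty, so readers can see that localisation contributes little.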